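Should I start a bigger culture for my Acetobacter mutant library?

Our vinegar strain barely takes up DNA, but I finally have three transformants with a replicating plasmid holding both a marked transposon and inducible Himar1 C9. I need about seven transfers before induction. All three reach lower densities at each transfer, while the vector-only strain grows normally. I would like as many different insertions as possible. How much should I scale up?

Change the construct first, because bigger flasks will not stop losses that compound every generation. Uninduced C9 may be excising the transposon and damaging the donor or chromosome. It deserves first try for short temperature-sensitive expansions, but you need the highest activity that survives seven transfers. Use Himar1 E137K without Q131R, behind both an inducible promoter and a riboswitch, and induce more cells to offset its lower activity. Support for this comes from Chlamydia, so verify that your strain keeps pace with empty vector through seven selective transfers and still produces chromosomal insertions.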